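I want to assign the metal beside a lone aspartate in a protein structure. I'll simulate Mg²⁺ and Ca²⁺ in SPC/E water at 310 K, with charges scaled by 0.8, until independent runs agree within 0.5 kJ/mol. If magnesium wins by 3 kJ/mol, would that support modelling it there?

Best answer: Most people would question convergence, but your stopping rule puts the noise well below that gap.

I'd look instead at giving two different species one setting, which flatters whichever it happens to suit. Drug testing has a similar trap: a polymer formulation can release well at the standard test pH, yet poorly at the lower pH reported in fed monkeys' intestines.

Your setting is 0.8, and it happens to suit Mg²⁺. It can underbind Ca²⁺ to carboxylate by about 3 kJ/mol, probably because calcium retains more charge when coordinated. That could be your entire result.

Calibrate each ion against experimental acetate binding first, starting from 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Scale the partner's charges to match and keep the system neutral. Then run the protein with those parameters, and count the result towards a magnesium assignment only if the preference clearly exceeds acetate's.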